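A marker earns the name "specific" only among the cells examined, and elsewhere it may select others. For example, ACSA-2 antibody beads are used to collect astrocytes, but in young mouse forebrain they also bring down myelin-lineage cells, probably because some share the antigen. Those cells' transcripts can then be reported as astrocytic.

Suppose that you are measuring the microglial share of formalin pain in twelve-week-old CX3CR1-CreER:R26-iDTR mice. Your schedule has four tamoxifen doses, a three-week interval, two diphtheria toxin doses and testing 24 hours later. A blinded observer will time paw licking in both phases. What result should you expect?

Ablation through CX3CR1, like the bead sort, reaches beyond its intended target. Macrophages in the dorsal root ganglia are ablated with the microglia, despite the interval. Second-phase licking may decline, but both populations can promote pain, so assigning the whole decline to microglia would probably exaggerate their role. Whereas unwanted cells can be removed before a bead sort, these must be allowed to return.

1. Test three days after the last toxin dose, when ganglion counts have recovered and spinal microglia are still largely absent.
2. Collect cord, lumbar ganglia and paw skin from every tested mouse. Stain the first two for Iba1 and the skin for F4/80.
3. Accept selectivity only if the cord alone is depleted among these tissues. A spared first phase is no substitute.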